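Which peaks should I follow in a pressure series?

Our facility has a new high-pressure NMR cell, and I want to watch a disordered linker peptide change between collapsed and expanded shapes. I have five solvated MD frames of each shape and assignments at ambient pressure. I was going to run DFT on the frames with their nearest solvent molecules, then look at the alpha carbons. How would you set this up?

**Best answer**

I would leave those solvent molecules out of the shift calculation. Your real sample averages over countless water configurations, while you would have just five per shape. Their random contributions can bury most of the contrast you want. Continuum water underestimates amide proton shifts, but an error common to both shapes costs you nothing here.

Do a PM7 relaxation with the first shell fixed, remove that shell, and run GIAO in COSMO with ε = 78.4. Before queuing anything expensive, feed the same structures to PPM and UCBShift-X, which may resolve the shapes at least as clearly.

Don't stop at alpha carbons, because good reporters follow no dependable atom-type rule. Score everything as |difference in mean shift| / √(average of the two within-shape variances), and follow peaks scoring above 3.29, ideally by several methods. Remember that pressure also moves peaks directly, which this calculation ignores.

This advice rests on little evidence, and groups have had differing experiences. Run one fragment both wet and dry across all ten frames to see whether it holds for you.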